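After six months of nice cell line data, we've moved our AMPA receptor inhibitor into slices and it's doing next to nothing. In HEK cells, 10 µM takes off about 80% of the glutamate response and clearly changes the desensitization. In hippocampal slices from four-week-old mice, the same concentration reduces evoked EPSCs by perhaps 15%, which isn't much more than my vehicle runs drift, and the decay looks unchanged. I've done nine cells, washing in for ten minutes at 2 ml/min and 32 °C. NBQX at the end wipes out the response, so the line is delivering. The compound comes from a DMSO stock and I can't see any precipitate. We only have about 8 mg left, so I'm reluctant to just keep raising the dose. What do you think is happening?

My best bet is that the compound is less effective on native receptors. It alters desensitization, and that kind of action often depends on receptor composition. Poor penetration is a close second, since NBQX only proves that the line works.

1. The receptors differ. Assuming CA1, they are mostly GluA1/2 with TARP γ-8 and cornichons, which change both gating and pharmacology. Retest in HEK cells with GluA1/2 plus γ-8, confirming incorporation by an increased kainate to glutamate response ratio, and check flip versus flop.

2. Too little reaches the synapses. Lipophilic compounds can stick to tubing and take 30 to 60 minutes to equilibrate in tissue, without any precipitate. Test collected chamber outflow on your HEK cells. If it has lost activity, use glass and short PTFE lines. Otherwise, preincubate slices for an hour, keep the compound in the bath, and compare field input-output curves with vehicle.

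3. Inhibition needs prolonged activation. Synaptic glutamate lasts about a millisecond, so a compound favouring open or desensitized receptors may barely affect an EPSC, whose decay mostly reflects deactivation and dendritic filtering. Check your existing traces today to see whether the 80% was at the peak or steady state, remembering that slow application blurs the two. If inhibition develops during the response, try 20 to 50 Hz trains in slices.

The most informative experiment is to pull outside-out patches from CA1 somata, lift them clear of the slice, preapply 10 µM compound, and give 1 ms and 100 ms pulses of 10 mM glutamate with NMDA receptors blocked. Run HEK patches alongside. Strong inhibition of brief native responses points to access, inhibition only in HEK patches points to composition, and inhibition only during long pulses points to state dependence. Without fast perfusion, use your usual HEK protocol on cultured hippocampal neurons.

Stay at 10 µM for now. At a molecular weight of 400, 50 ml uses only 0.2 mg, so you have enough for all of this.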